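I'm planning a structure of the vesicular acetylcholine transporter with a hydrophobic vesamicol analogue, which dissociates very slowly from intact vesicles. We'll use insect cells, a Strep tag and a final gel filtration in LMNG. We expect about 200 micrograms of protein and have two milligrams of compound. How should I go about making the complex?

Your evidence for lasting binding comes from one environment, and your sample will end up in another. When a protein leaves its membrane, a ligand's rates of arrival and departure may both change. If you added the analogue to the lysate and relied on its slow release, you might spend your microscope session on an empty pocket.

That can happen with the related transporter VMAT2. Reserpine, supposedly almost irreversible, can be missing after extraction with drug and purification without it. Yet it can bind the purified protein, without the proton gradient that normally speeds it. Nobody knows why early dosing fails, and experience across labs is mixed, so test this for your own pair.

Purify first, then incubate with 100 µM analogue, in molar excess, for two hours on ice. Treat those as starting conditions. Keep an undosed portion, freeze both, and compare pocket density and conformation before modelling the ligand.

You can separately compare small extractions with and without compound. Should the drug produce a larger species, run a gel and search its mass spectra against the insect proteome. It could be a captured host complex, and the shift proves neither a dimer nor a filled site, so it still needs the late dose.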